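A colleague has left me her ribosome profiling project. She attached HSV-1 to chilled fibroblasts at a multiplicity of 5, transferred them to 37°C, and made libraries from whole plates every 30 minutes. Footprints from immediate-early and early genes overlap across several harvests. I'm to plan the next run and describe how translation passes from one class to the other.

A quick write-up would claim that each cell translates both classes together for a long stretch, when the overlap could come from pooling cells at different stages. Under her conditions, onset can be strung out over hours. Narrowing the entry window is unlikely to rescue this, since much of the variability appears to follow nuclear delivery.

Temperature is my strongest lever. Running at 39°C should bunch the starts without much changing the median. Dose comes second, and I'll use a multiplicity around 20. Her dose gives over 99% infection by 1 − exp(−MOI), but that formula contains no timing. More virus trims the lag between the first and the median cell, though I expect little change in interquartile range.

At the bench, I'll adsorb at 4°C for an hour, rock every quarter hour, and wash once in cold PBS. Then comes a fast shift to 39°C, which defines zero. For small chambers, that means one volume of ice-cold medium to avoid overheating and, at once, four volumes at 42°C. I'll probe a dummy plate to see what that gives at my scale. Plates then stay at 39°C, each removed only for harvest, because cooling would delay the others. Serum starvation isn't worth adding, as no extra synchrony is expected. Uninfected plates get identical heat and harvest times so I can recognize the host's heat response.

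The evidence is narrow, mainly a heat-responsive CMV reporter in Vero cells, and weak for late stages. I'll therefore test our fibroblasts at both temperatures, imaging a few hundred reporter nuclei per well every ten minutes. Extending a quadratic fit of each early trace to baseline gives its onset. Replicate wells will supply interquartile ranges and first-to-median intervals, the latter being easily swayed by one odd cell. I'll confirm with a native viral gene before making libraries.

Should the project require 37°C or sparse infection, I'll keep that and report the overlap as a population average.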